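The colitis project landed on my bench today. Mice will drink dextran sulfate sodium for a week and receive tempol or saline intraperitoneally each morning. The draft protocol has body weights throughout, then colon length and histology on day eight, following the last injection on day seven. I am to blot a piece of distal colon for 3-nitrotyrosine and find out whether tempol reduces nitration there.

My samples would be taken a full day after a short-acting drug. That works only if nitration keeps a running total, and I cannot assume it does. In imiquimod-inflamed skin, the signal drops within 30 minutes of tempol and is back at diseased levels a day later, despite improved pathology. A flat day-eight blot would leave me unable to tell an inactive drug from an effect that had worn off.

That skin evidence is limited, and colon may behave differently. I will pilot collections at 30 minutes, about four hours and just before the next dose is due, with saline controls at each. Separate animals will keep the histology endpoint undisturbed. I must stagger the injections so that dissection delays do not stretch anyone's interval, then rinse and freeze each segment immediately.

I will normalize whole-lane signal to a loading control, confirm that colitis raises it above healthy colon, and compare treatments within each time. If only the early samples show a reduction, I will call it transient suppression and state the interval.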